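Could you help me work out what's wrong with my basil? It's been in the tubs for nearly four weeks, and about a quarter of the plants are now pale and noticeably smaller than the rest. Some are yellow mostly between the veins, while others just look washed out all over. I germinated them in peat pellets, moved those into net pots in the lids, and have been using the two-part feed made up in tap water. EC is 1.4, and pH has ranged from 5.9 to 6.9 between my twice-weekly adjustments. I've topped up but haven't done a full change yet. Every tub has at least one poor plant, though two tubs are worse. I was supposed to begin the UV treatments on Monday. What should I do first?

First, compare poor plants with healthy neighbours. I suspect waterlogged peat, since plants sharing a solution differ. Before lifting the pots, look for pellets touching the liquid or roots clinging together, which can wick solution across a small gap. If their pellets are sodden, lower the solution to at least 2 cm below the pots and gently separate any bundles, keeping roots submerged and aerated. Widen the gap if they stay wet. Discard plants with soft, brown roots, which suggest rot. If roots haven't reached the solution, hand-feed those plants.

Then change all the solution and hold pH near 5.8, checking daily. Yellowing between veins on young leaves suggests iron shortage from high pH or damaged roots. Overall paleness suggests low nitrogen, which tap water salts can hide from your EC reading.

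Look for greener new growth within a week. I'd delay UV until then, but if Monday is fixed, use only healthy plants and balance treatments across tubs.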